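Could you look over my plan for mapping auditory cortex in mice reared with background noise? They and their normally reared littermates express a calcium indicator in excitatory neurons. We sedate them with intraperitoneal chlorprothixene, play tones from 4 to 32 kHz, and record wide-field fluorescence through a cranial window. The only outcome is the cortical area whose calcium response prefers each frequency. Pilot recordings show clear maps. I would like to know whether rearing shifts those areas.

Keep your sedation protocol and map the responses as usual.

Chlorprothixene becomes a problem when the outcome is sensory-evoked arteriolar dilation. It can nearly abolish that response while leaving wide-field calcium signals looking almost normal, so a good neuronal map can hide unresponsive vessels. For such work, you would image awake or use about 1% isoflurane without chlorprothixene. Your only outcome is the calcium map, so that reason for switching does not apply. Isoflurane would also bring its own suppression of responses in neuronal cell bodies.

1. Give both groups the same dose per body weight, and start recording at the same interval after injection. Keep the animals warm and monitor their breathing.
2. Calibrate the speaker at the position of the ear for every frequency. Hold illumination and exposure constant across sessions.
3. Present the tones in random order, mixed with silent trials. Leave enough time for fluorescence to return to baseline.
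4. Align the frames and average the repeats of each tone. For each pixel, calculate ΔF/F = (response fluorescence − baseline fluorescence) / baseline fluorescence. Use a fixed early response window and your usual correction for light absorption by blood.
5. Keep pixels whose responses clearly exceed silent-trial variation, applying one threshold rule to all mice. Assign each pixel the frequency that drives it most strongly.
6. With rearing history concealed, measure the area assigned to each frequency, both in absolute terms and as a fraction of responsive cortex.
7. Compare the groups with the mouse as the unit of analysis, and state that the maps were obtained under sedation.

The evidence on this drug is narrow, and findings differ among laboratories. Check on your own rig that control maps stand out from silence and reproduce between the first and second halves of a session. If they do, collect the full cohort as planned.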